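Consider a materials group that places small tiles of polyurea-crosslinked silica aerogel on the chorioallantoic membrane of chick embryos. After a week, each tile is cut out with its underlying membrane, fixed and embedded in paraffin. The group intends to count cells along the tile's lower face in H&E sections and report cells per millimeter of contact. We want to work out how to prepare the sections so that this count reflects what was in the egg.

Collect the sections on egg albumin-coated glass. This follows from tracing how the final image is made.

First, the tile must survive wax processing and sectioning, which this aerogel does. Second, its slice must stay on the glass once the supporting wax is dissolved. On Superfrost, silane or poly-L-lysine, it readily lifts away in the early staining baths while the membrane remains. Third, cells adhering to the slice may leave with it. Therefore:

Cells available to count = cells in the cut section − cells lost during staining.

The last term cannot be recovered from the finished slide, and it can only lower the count, so adding more eggs will not average it away. It has to be prevented, and albumin can keep the aerogel attached through H&E and coverslipping.

The same sequence supplies a check, which is needed because support for the coating is slim. Examine a trial section before dewaxing and after coverslipping. A tile absent at the first look points to cutting or transfer, whereas one lost between looks indicates failed adhesion. Count only along intact interfaces.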